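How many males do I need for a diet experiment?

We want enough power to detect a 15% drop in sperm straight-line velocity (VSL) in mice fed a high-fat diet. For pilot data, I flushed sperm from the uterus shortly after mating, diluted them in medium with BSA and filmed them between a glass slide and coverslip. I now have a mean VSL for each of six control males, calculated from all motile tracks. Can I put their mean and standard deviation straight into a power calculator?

Watch the videos first, looking for fixed heads with beating tails. Fresh ejaculated mouse sperm stick to glass despite BSA, and around three quarters may be caught at least briefly. Software can count them as motile. If a fraction f stays attached throughout tracking, mean VSL is roughly (1 − f) times the free-swimming value. Your standard deviation could therefore reflect differences in stickiness, while deleting those tracks would leave a possibly unrepresentative minority.

If you see attachment, repeat the pilot on a better surface. The evidence on its frequency is limited, and this coating is a starting point that needs testing.

1. Dip warm, clean slides and coverslips in molten 0.5–1% agarose in water, drain them and dry to a thin film.
2. Assemble with coated faces inward and spacers of about 100 µm. Rehydrate with medium at 37°C and drain the excess.
3. Divide a fresh uterine flush between coated and plain chambers. This is the essential check. Epididymal sperm barely stick anyway, so they cannot substitute.
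4. Score motile cells on video as free, intermittently attached or continuously attached.
5. Accept the coating if roughly 10% or fewer attach and flagellar activity is preserved. Otherwise, look for gaps or try poly-HEMA.
6. Film every sample at the same short interval after mating and collection, since stickiness changes with time.
7. Calculate each male's VSL from tracks without attachment and report his attached fraction. If that fraction later differs between diets, see whether including those tracks changes your conclusion.

Now use the new mean, m, and between-male standard deviation, s. For 80% power at a two-sided 5% significance level, you need approximately 16 × [s/(0.15 × m)]² males per group. Confirm this with a t-test power calculator, especially if the number is small.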